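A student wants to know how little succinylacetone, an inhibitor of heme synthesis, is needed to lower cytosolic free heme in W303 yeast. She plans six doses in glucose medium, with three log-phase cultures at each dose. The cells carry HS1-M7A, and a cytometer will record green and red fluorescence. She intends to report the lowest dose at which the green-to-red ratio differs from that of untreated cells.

Bound heme quenches eGFP while largely sparing mKATE2. If a fraction f of sensor is occupied, the ratio is therefore R = (1 − f)R_empty + fR_full. Rearranging gives f = (R − R_empty)/(R_full − R_empty).

Depletion can at most take f to zero, so the largest possible signal is f × (R_empty − R_full). Starting occupancy thus limits the whole experiment.

That starting value depends on Hap1. M7A's familiar 20-50% comes from Hap1-defective S288C derivatives. W303 has functional Hap1 and much less free heme, without being deficient, so f is typically a few percent. Even complete depletion could disappear into noise. The tighter-binding HS1 starts near 0.7, leaving most of its range available.

She should therefore plan on HS1, obtaining R_empty from heme-depleted W303 and R_full from permeabilized, hemin-saturated W303. This choice is inferred from sparsely measured baselines, and M7A sometimes starts higher. Before dosing, she should calibrate and read both sensors in untreated cultures, then keep the one whose largest possible signal most clearly exceeds replicate noise.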